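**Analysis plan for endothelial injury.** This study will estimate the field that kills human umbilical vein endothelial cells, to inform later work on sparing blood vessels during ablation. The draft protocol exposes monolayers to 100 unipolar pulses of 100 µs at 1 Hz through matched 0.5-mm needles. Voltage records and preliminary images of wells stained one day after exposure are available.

The pairing of 100-µs pulses with a thin cathode creates a risk of bubble coverage, which can redistribute current around both electrodes by an unknown amount. The one-day delay adds a separate bias, since shedding and recolonization can reduce the lesion and make the cells appear more resistant. The preliminary images will therefore be excluded from estimation.

New wells will be treated with a 1.2-mm cathode and 0.5-mm anode at a center spacing of 2.2 mm, then stained with propidium at three hours. The border distance r will run from the anode center, perpendicular to the line through both electrodes. Each threshold will equal V × e(r), with V the delivered voltage and e(r) the field per volt simulated for the actual setup, 5 µm above the well floor.

Support for the cathode dimensions is only qualitative, and laboratories have not had uniform results. The operator will therefore confirm gas-free pulsing, agreement between two voltages, and the time of maximum lesion size after resealing, using separate wells up to 24 hours. Conclusions will be limited to this pulse protocol in monolayers.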